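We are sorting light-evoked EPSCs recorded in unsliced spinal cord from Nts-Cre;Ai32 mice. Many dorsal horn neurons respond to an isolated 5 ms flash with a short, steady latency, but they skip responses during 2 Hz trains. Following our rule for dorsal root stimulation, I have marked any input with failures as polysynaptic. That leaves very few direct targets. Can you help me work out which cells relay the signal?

There may be no relay. Nts-Cre neurons in this preparation often miss spikes at 2 Hz despite constitutive expression, so direct inputs can fail your rule. Calretinin and parvalbumin cells can follow 10 Hz in slices under other lighting, but the difference remains unexplained, so measure your own population.

Patch labelled cells and determine spike reliability from rest at 0.1, 2 and 10 Hz using the same light. If 0.1 Hz is reliable, retest targets with ten 5 ms flashes at that rate. Treat short, invariant latencies as candidate direct inputs, and seek confirmation with tetrodotoxin plus 4-aminopyridine.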